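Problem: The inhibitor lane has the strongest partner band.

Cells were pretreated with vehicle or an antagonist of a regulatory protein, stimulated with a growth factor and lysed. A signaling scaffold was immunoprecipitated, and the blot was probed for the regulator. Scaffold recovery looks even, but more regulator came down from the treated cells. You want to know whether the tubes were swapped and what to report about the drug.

The lanes may be correct. If stimulation dismantles the complex and the drug prevents this, treated cells retain more complex. EGF, for example, releases calmodulin from KSR1 within about a minute, and the calmodulin antagonist CGS9343B blocks that release without changing resting binding. Stimulated samples alone cannot distinguish this from increased binding at rest.

1. Check the buffer. For calmodulin, compare 1 mM calcium with 1 mM EGTA during lysis and washing. Chelation abolishes KSR1 binding and would conceal a drug effect.
2. Find out what the stimulus does alone, since the interpretation depends on it. Lyse at 0, 1, 5 and 10 minutes, and choose a time when any change is complete.
3. Run vehicle and inhibitor, each with and without stimulus, in at least three independent experiments. Differences can survive hours of immunoprecipitation, so do not assume that rebinding will erase them.
4. Calculate R as regulator signal divided by precipitated scaffold signal, with resting vehicle scaled to 1. Find R(stimulated) − R(resting) for each treatment. About −1 with vehicle and about 0 with drug, from similar resting values, indicates fully blocked release.
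5. Confirm that pretreatment spares viability, protein abundance and resting binding of other partners. Check receptor activation, because an upstream block could also preserve the complex.
6. Measure signaling by fractionation or imaging. Retained complex can accompany reduced signaling at the membrane with little change in the cytoplasm.

Report blocked release if the controls support it, without claiming that the drug directly stabilizes the complex. The KSR1 example rests on one antagonist in one overexpressing line, so try an unrelated inhibitor and endogenous expression before generalizing. This explanation does not apply if stimulation builds the complex or the drug disrupts it at rest.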